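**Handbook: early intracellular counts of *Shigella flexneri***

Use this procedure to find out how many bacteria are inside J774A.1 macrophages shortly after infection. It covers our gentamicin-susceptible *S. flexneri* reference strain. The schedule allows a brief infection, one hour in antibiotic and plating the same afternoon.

Most people would reach for 100 µg/mL gentamicin, and here that is correct. The dose becomes doubtful with *Bordetella bronchiseptica* S798, which anecdotally needs about ten times as much in a 30-minute treatment and is recovered so sparsely that a few outside survivors distort the count. Susceptible *Shigella* treated for a full hour is well served by the ordinary protocol.

1. Plate dilutions of the inoculum, so that recovery can be related to the number actually added.
2. Infect the cells and then wash them, to remove most free bacteria.
3. Add 100 µg/mL gentamicin for one hour, which kills the susceptible bacteria remaining outside.
4. Keep to the schedule and make the usual check of cell integrity, because *Shigella* can damage macrophages and let the drug in.
5. Wash again, so that antibiotic is not carried onto the agar.
6. Lyse the cells and plate serial dilutions, to obtain countable colonies.

Keep the standard dose, and report the count as a percentage of the inoculum.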